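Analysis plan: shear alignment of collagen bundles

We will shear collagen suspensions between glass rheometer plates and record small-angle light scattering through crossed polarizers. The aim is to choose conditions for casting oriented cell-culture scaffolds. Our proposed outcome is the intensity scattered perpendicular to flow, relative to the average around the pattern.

Each image will combine scattering from collagen, plates and optics. The hardware can produce narrow streaks that inflate our outcome despite the polarizers. Before loading, we will therefore acquire blanks at matched settings at eight lower-plate angles, since a single angle tests only one patch of glass. Streaks will prompt cleaning and remeasurement. Persistent ones will define a fixed mask, applied as missing data before azimuthal analysis. If it covers the perpendicular direction, the outcome will be reported as unresolved. How often instruments do this is unknown, so these blanks will decide for ours.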